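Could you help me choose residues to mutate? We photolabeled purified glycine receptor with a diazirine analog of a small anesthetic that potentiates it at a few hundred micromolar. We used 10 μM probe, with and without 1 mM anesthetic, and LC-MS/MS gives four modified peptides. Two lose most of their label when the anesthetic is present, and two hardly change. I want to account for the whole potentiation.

Most people would mutate the two protected sites and discard the others. However, a real site can stay labeled under a 100-fold excess if the probe binds more tightly or shares the pocket with the anesthetic. Promote your protected pair and call the other pair unresolved.

Titrate the probe at 3, 10, 30 and 100 μM, plotting each peptide's labeled area divided by its labeled plus unlabeled area. Look for early labeling that plateaus. Then repeat the competition, in replicate, at the lowest measurable probe concentration.

Protected sites that label early go first. Reproducible, unprotected sites that label early go second, and advance if structural or functional evidence supports a pocket. Sites that never saturate go last.

Dock both compounds in the potentiated conformation, allowing the pocket to lie one or two helical turns from the adduct. Mutate its lining, and measure both glycine responses and potentiation. Evidence for missed sites comes from just one protein, so check in yours: if some potentiation survives the first mutations, test the second group.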